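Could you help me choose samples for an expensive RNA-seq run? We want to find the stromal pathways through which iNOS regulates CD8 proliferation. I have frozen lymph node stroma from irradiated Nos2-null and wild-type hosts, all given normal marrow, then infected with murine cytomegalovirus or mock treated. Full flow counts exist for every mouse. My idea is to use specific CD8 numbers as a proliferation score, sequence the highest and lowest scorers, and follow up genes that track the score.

Before ranking any samples, check that each host type's infected nodes enlarged relative to its own mock controls. Irradiated Nos2-null hosts can lose the ability to trap passing lymphocytes, although intact nulls retain it. Your lowest scorers might simply have recruited the fewest precursors. The ranking could even run backward, and your gene list would inherit the error.

1. Use the flow files you already have. For each host type, calculate swelling as exp(mean ln infected count − mean ln mock count). Do this for all cells and again for bystander lymphocytes, using an identical node set. A value near one alongside swollen controls signals failed trapping.

2. Add infected and mock unirradiated mice of both genotypes, preferably beside fresh chimeras. If possible, put null marrow into both hosts too, so that null-into-null animals test whether the original phenotype survives the procedure.

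3. Regress log counts on group, infection and their interaction. Use the interaction's confidence interval to judge whether swelling is similar enough. Support for the defect rests on small numbers, so your own estimate matters.

4. Confirm with a pilot that your harvest preceded effector exit, and examine blood and spleen later. Otherwise a low score might reflect departure.

5. If trapping is comparable and the specific response in null hosts follows that in intact nulls, proceed. Choose samples across the score range within each genotype, so that score does not merely stand in for genotype. Remember that surviving host leukocytes could contribute to the effect.

6. If trapping fails, hold the sequencing order, because the stromal effect on proliferation remains unresolved. Scoring by frequency will not make priming conditions equal. Consider obtaining material from unirradiated mice with a stromal deletion, or from cocultures with fixed T cell and dendritic cell inputs, bearing in mind that cultures can overstate suppression.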